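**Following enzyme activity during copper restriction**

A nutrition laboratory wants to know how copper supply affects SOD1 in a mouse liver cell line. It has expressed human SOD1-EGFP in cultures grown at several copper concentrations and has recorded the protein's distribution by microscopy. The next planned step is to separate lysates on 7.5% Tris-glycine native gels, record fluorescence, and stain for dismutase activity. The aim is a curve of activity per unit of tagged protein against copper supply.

An activity stain reveals both host and introduced SOD1, whereas a fluorescence scan reveals only the fusion. Where the two overlap, the measured ratio is (fusion activity + overlapping host activity) / fusion fluorescence. A host contribution equal to the fusion's would double the estimate. Because mouse SOD1 also needs copper, this contribution can vary along the curve.

Added mass does not guarantee separation, since native mobility also reflects charge and shape. On these gels, SOD1-EGFP lies too near mouse SOD1 to quantify accurately. The laboratory should therefore measure activity with SOD1-tdTomato and reserve EGFP for imaging and denaturing immunoblots.

Support for this choice is qualitative and comes from one cell line, so separation must first be tested in the liver cells. Untransfected cells and cells expressing inactive G85R-tdTomato should give no clearing at the fusion positions. Otherwise, the gel percentage or run length needs adjustment.

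With both signals in their linear ranges, background-subtracted fusion clearing is divided by matching fluorescence, using the same species throughout and omitting the host band. Each ratio is then normalized to the copper-replete sample on that gel.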